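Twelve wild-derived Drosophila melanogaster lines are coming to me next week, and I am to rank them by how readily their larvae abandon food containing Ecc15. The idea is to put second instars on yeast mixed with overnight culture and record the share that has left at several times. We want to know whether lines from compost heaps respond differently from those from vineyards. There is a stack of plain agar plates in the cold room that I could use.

A quick run on those plates could have me calling every line indifferent when the arena was at fault. Second-instar w1118 larvae stay on live, stationary-phase Ecc15 in yeast over plain agar, but promptly crawl away over LB or apple agar. I can't be certain that wild lines share this dependence, so I'll check.

First I'll run w1118 and a few wild lines on LB and plain agar together for 2.5 hours, each with clean and contaminated yeast. For the contaminated food, I'll take the pellet to OD600 200 in PBS and work 100 µL into 0.5 g of yeast. Patches will be 100 µL and will sit for half an hour at room temperature first, which works whether or not it is strictly needed.

On LB, most w1118 should leave the bacteria and stay on clean yeast. If they don't leave, I'll check the dose before judging any line. Once that control behaves, I'll rank all twelve on LB, each against its own clean-yeast baseline, with w1118 in every session.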